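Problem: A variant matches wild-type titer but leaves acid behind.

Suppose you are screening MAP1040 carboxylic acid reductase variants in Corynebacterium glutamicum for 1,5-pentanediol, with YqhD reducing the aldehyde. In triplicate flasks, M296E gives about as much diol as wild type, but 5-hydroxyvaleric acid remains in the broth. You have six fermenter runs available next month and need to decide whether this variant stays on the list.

This pattern arises when a slow reductase is judged at flask scale. M296E has roughly one tenth of the wild-type kcat/Km and leaves acid in flasks. In a batch fermenter it clears that acid, grows to about double the density and makes about half again as much diol. Rejecting it for incomplete conversion can therefore cost you the better producer.

Assign two batch runs each to wild type, wild type behind a weaker promoter, and M296E. Take time courses of diol, acid, biomass and chemically trapped aldehyde, then act on the outcome.

- If both low-activity strains win, try candidates covering a range of activities. Admit those with flask titers inside wild-type scatter, regardless of residual acid.
- If only one wins, carry that strain forward without assuming that lower activity helps generally.
- If neither wins, retain the faster enzyme and investigate aldehyde reduction.

Verify the winner in fed-batch. With YqhD, M296E loses part of its lead during feeding, stalls and accumulates acid. At that point, switch to GOX1801, which removes the acid and about doubles fed-batch titer.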